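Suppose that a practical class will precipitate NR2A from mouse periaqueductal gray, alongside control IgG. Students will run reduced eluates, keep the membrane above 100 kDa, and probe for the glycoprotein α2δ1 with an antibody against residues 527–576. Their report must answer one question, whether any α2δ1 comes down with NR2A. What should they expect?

Interference from IgG heavy chain can be set aside, since it runs near 50 kDa, on the discarded strip. A subtler issue is reliance on one epitope, which leaves concealed molecules out of the tally. Nuclear HIV-1 capsids, for instance, stain weakly when a host protein covers them. This antibody can similarly overlook α2δ1 bound to NR1 or NR2B, possibly through glycosylation differences, so comparisons between subunits require α2 N-terminal and δ1 antibodies.

To mislead, however, an undercount must feed a comparison or a claim of absence. The class asks only about presence with NR2A, whose pool this antibody detects, and unseen molecules cannot undo a positive. They should proceed with the one antibody and expect a band at 140–150 kDa, clearly above the IgG control.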